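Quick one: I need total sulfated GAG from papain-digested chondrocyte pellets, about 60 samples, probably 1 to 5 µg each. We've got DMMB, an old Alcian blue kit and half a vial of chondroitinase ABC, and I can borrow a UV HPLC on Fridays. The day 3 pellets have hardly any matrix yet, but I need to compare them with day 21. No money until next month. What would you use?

Use DMMB. It covers 1 to 5 µg, and you can run all 60 in an afternoon.

Keep digests near 100 µL if you can. Mix 20 µL with 200 µL dye in duplicate and read immediately at 525 nm, against 0 to 1 µg chondroitin sulfate per well in papain buffer. Use dye at pH 1.5, since DNA would otherwise inflate the day 3 values. Report GAG per pellet and, ideally, per DNA.

Try a few day 3 digests first. If they sit near the blank, use 50 µL with matching standards, or pool and concentrate them. Failing that, run a subset from both days by chondroitinase and HPLC at 232 nm, heat-inactivating the papain first and remembering that this misses keratan sulfate. Skip the old Alcian blue kit.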